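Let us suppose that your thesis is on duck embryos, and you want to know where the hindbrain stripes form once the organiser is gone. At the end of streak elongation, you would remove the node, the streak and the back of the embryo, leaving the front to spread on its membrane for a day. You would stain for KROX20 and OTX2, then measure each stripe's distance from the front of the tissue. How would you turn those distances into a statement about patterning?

A distance tells you about patterning only if you know how the tissue has moved. Your cut leaves a notch down the middle. In the chick at HH4, that notch splits the neural plate into halves that run into each other and double backwards. Forebrain and midbrain tissue often finishes behind hindbrain, and your ruler would faithfully record a fold.

For those chick explants, sealing the notch and fencing the tissue in keeps the order normal over a day. I would expect something similar in duck, but find out with a pilot before you rewrite your protocol. Leave about ten explants open and loose. In another ten, nudge the edges into contact with an eyelash knife and dot a close ring of burns into the membrane with a soldering iron at 250°C. Note which way the head points, culture for 24 hours, and separate out anything CHORDIN-positive, since it carries node-derived tissue.

Should both sets stay straight and ordered, carry on as planned. Should the sealed ones reverse, film some for reopening. Should sealing remove the reversals, measure your stripes in sealed, fenced explants.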